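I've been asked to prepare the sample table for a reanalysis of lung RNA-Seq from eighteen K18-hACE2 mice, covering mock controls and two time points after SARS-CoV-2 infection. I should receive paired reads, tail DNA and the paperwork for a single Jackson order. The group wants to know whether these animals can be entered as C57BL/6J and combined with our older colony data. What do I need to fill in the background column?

I can't take it from the paperwork. All eighteen could express Nnt exon 9, which C57BL/6J lacks, and they would still look perfectly consistent with one another.

Without verified parental genotypes, I need evidence from the mice. I'll run the tail DNA through a PCR that distinguishes both Nnt alleles, beside known deleted and intact controls, and establish our colony animals' genotypes too. Then I'll tabulate genotype by source and group. If it's uniform, I'll record it and pool with a source term. If it varies independently, I'll adjust for it. If it tracks source or group, I'll report the confounding and keep the datasets separate.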